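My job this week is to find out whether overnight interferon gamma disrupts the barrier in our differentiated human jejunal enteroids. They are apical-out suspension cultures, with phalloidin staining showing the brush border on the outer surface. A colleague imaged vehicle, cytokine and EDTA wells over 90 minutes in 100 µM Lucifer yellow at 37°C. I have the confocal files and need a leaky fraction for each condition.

Can I take a bright interior to mean leakage? That reading can fail in differentiated basal-out enteroids, whose apical pumps, probably BCRP, deliver Lucifer yellow into a closed lumen. There I would preload, measure retention and confirm release with EDTA, after checking for accumulation, since labs disagree about it.

Our brush border is on the outside, though. The pumps send dye back into the bath and cannot concentrate it in the central cavity. Standard exclusion scoring is appropriate.

I'll draw one region inside each cavity and another in the nearby medium, then divide the interior intensity by the bath intensity. Vehicle enteroids should stay dark through 90 minutes, and EDTA-treated ones should fill. Once I've checked both controls, I'll put a cutoff between their distributions and apply it unchanged to the cytokine wells. Anything above it counts as leaky.

Small, round, thin-walled structures get their own tally because they may never have formed a mature barrier. Then I'll report the leaky fraction per well and compare cytokine with vehicle.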